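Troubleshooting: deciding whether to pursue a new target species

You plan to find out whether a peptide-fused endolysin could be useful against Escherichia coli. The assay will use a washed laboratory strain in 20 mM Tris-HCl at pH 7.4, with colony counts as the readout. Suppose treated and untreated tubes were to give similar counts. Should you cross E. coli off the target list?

The usual response is to record the organism as insensitive, but one buffer cannot support that verdict. Against one Salmonella strain, one fusion shows no killing in this buffer while killing in HEPES at equal pH or in Tris at pH 8.0.

**What to do.** Resuspend washed cells at around a million CFU/mL in each of four solutions: 20 mM Tris-HCl or HEPES, at pH 7.4 or 8.0. Use a constant dose, such as 20 µM, and limit salt carryover. Match each tube with one receiving the same volume of storage buffer alone. Count survivors after 0, 3, 6 and 12 hours at 37°C. Compute log10(control/treated), discarding conditions that kill the controls.

**Is this sure to work?** No. The effect is not established in *E. coli*, its cause remains open, and your enzyme may simply be inactive against this strain. The screen is a sensible first check.

If all conditions stay negative, drop this target and report what you tested. If any gives killing across independent cultures, keep the target and move to the intended formulation.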